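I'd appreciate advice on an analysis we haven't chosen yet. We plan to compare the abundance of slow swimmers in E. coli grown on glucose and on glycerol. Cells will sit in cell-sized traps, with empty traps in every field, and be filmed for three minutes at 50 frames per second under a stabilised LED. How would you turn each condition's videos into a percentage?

Flickering illumination is the common worry with intensity measurements, but your stabilised source should dispose of it. Think instead about the fact that your percentage could mean either how many individuals are slow or how much of the time they are slow. Whenever individuals change pace, these differ, and one score per individual muddles them.

Trapped swimmers do change pace, with long slow spells between vigorous ones. Scoring whole videos would overcount slow cells. If the carbon source altered only the length of those spells, you could even conclude that it had created a slow subpopulation.

Measure both quantities. Along each trap's mean-intensity trace, take the standard deviation over a sliding 250-frame window and divide by the empty-trap value. Pool these with equal weight per cell. If there are two modes, fit two Gaussians and use their weighted crossing as the threshold; if not, report the distribution itself.

Next, find each cell's proportion of windows below threshold. Its average across cells is the time spent slow. The percentage you want counts only cells whose proportion is close to one, say above 0.9, though you should vary that untested cutoff. Give both figures for each medium, and state the three-minute observation time.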